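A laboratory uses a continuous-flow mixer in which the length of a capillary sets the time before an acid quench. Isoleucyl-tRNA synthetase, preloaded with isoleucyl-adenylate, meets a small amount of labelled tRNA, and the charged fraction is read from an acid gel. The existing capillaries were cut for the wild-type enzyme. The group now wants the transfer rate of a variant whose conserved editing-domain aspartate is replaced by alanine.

A capillary of volume V at total flow Q gives reaction time t = V/Q. With excess loaded enzyme and fast binding, each tRNA reacts once, so the completed fraction is f = 1 − exp(−kt).

If the variant is s times slower, then after n wild-type half-lives, f = 1 − 2^(−n/s).

Reusing the old capillaries assumes s = 1. The distance between the sites suggests this, and it holds for transfer in *E. coli*, but elsewhere the substitution can slow synthesis severalfold. Start with s = 3 for eukaryote-like bacterial enzymes, and allow 1 to 5 for others. These guesses rest on scant evidence, so measure s.

At n = 3, f is 0.88 for s = 1 and 0.5 for s = 3, which are easily distinguished. At n = 40, even s = 5 gives over 99% completion. The background-corrected product ratio at those two times therefore gives f, and k = −ln(1 − f)/t at the shorter time.

Cut capillaries with volumes of 0.25, 0.5, 1, 2 and 4 times 0.693Q/k. Fit an exponential, confirming the plateau and an unchanged k with doubled enzyme.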